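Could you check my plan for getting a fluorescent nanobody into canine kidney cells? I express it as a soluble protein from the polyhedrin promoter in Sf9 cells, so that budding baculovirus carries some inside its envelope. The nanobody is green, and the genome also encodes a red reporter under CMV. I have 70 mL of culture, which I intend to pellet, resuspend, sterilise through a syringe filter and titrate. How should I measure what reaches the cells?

First, move your filtration ahead of the pelleting. Filtering concentrated baculovirus can severely reduce delivery of free protein while barely lowering titre, so your red reporter could pass a stock that delivers little nanobody. Shearing of the loose envelope is the likely cause, though this is unproven.

Clarify the culture at 4,000 × g for 10 minutes and pass the dilute supernatant through 0.45 µm PVDF. Divide it between two sterile tubes and spin at 80,000 × g for 90 minutes. Gently resuspend each pellet in 1 mL of ice-cold sterile PBS, pH 7.4, then aliquot aseptically with no further filtration. Culture a sample, and remake the batch if anything grows.

To measure delivery, spin serial dilutions onto cells at 600 × g for 30 minutes. Use flow cytometry to read green at 4–8 hours and, in parallel wells, red at 24 hours. Include HEK293T cells as a reference, since timing may differ in your canine line. Let the green signal in cells decide whether a preparation is good.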